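Ten minutes in cold acetone, followed by air-drying, can reveal muscle progenitors in mutant mouse sections where routine staining finds none. The remaining cells probably carry too little of their marker, PAX7, for the routine method.

Likewise, high-dose cisplatin nearly abolishes the marker MYO7A in cultured mouse inner ear hair cells, probably by halting protein production, and surviving cells get counted as dead. Each experiment weakens its own means of identification.

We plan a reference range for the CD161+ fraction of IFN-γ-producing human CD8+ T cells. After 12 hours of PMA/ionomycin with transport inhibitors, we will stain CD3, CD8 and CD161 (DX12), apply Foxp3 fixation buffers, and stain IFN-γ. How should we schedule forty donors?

Before booking runs, notice that classification follows a treatment able to dim the classifier, an error that replication cannot average away.

- **Disturbance:** stimulation matches the mutation and the drug.
- **Weakened label:** surface CD161 matches PAX7 and MYO7A.
- **False absence:** positive producers score negative, setting the range too low.

As with PAX7, changing the stain helps, but here the issue seems to be access. CD161 apparently moves inward, and DX12 detects at least some of it in fixed, permeabilized cells. Add DX12 with anti-IFN-γ after permeabilization and Fc blocking, for 30 minutes at 4°C.

Devote the first run to a few donors, comparing both staining orders with and without stimulation. Later staining should narrow the drop in CD161+ frequency. Then batch all forty using that order, each with an unstimulated reference.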